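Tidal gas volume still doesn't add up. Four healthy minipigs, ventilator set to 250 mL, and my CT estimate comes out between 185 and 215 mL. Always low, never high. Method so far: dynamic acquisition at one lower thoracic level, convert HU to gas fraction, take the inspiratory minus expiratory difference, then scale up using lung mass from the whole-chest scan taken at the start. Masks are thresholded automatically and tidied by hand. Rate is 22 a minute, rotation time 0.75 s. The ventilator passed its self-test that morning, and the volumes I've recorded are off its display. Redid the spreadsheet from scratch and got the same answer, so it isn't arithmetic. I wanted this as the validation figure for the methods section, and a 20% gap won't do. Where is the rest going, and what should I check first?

My best bet is two losses adding up: temporal blur and gas that never reaches the pig. Your 0.75 s rotation spans over a quarter of each breath, which would trim a sinusoidal swing by about 12%. Use half-scan reconstruction, a faster rotation or a slower rate. Tubing compliance of 1 to 2 mL/cmH2O could absorb another 15 to 30 mL over a 15 cmH2O swing, and passing the self-test doesn't mean the display compensates for it.

First, put a calibrated flow sensor at the endotracheal tube, then take whole-lung scans during inspiratory and expiratory holds, plus cine at your usual level.

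If the sensor reads below 250 mL, use its value as your reference, and check the cuff if expired volume is lower than inspired. If your slice swings more between holds than during cine, blur is the likely cause. If the held slice, scaled up, disagrees with the whole-lung difference, the problem is extrapolation or motion, so sample more levels.

Just above the diaphragm, pig lung can get denser towards the hila, so inspiration carries denser tissue into your slice and shrinks the swing. This doesn't hold everywhere, so check three adjacent cine slices for a gradient, and register the hold scans to see whether tracked tissue changes more than the fixed plane.

Check the scaling formula too, since rebuilding the spreadsheet would preserve a wrong assumption. Calculate gas per gram as F/(1-F) at each phase, where F is gas fraction, then subtract and multiply by lung mass. Subtracting fractions directly ignores lung expansion and reads low.

For the validation figure, plot whole-lung CT volume change against sensor volume at three or four tidal volumes, both corrected to body temperature and saturation.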